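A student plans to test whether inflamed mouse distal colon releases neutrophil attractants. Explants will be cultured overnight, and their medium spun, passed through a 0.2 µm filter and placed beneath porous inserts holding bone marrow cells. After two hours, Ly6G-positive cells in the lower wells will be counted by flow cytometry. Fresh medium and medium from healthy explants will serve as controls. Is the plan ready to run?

A single marker decides what is counted, and material from a second tissue is involved. Such a count runs high whenever the sample includes another population bearing the marker. In flies, for instance, a genetic switch used to target the heart also leads to wing damage, probably because it operates in small pumps serving the wings.

The corresponding concern here is that the lining cells of the mouse distal colon express Ly6G strongly. In a section or digest of these explants, they could be scored as neutrophils.

To inflate this count, however, they would have to reach the cytometer, and spinning and filtering leave them behind. Every cell in the lower well comes from bone marrow, where Ly6G is a well-established neutrophil marker. The plan is ready. Gate on live single cells, count the Ly6G-positive ones, and compare the three media.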